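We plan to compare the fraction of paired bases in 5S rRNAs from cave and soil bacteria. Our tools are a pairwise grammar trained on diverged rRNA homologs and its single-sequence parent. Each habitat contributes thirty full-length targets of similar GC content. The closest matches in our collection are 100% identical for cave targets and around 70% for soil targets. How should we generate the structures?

Only one of your groups has partners like those the model was trained on. A rule exported to a different class keeps predicting its home class's behaviour. Rate rules for DNA strand displacement, for instance, promise DNA-like speed from much slower reactions involving the synthetic mimic PNA.

Your grammar apparently treats conservation as a sign of pairing, as suits diverged homologs. With closest matches as partners, cave targets would show that sign everywhere, and you could mistake their inflated pairing for adaptation.

Identical partners can yield roughly 15–20% more predicted pairs than single-sequence folding, with no more correct ones. On limited evidence, that leaves sensitivity flat and positive predictive value 7–10 points lower. Find public homologs at 55–80% identity, with similar identities for both habitats. If the cave targets have only identical partners, fold all sixty targets with the single-sequence grammar.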